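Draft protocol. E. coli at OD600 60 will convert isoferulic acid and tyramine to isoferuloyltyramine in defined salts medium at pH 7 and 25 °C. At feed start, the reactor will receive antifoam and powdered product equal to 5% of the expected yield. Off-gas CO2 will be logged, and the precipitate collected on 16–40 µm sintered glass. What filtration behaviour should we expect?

Comments. Any forecast must allow for the powder, because it provides growth sites for a solid that you later need to drain. The more sites share a fixed yield, the less each particle grows. Lower supersaturation can thus go together with a denser, slower cake.

Isoferuloyltyramine can filter well, but I suspect this version of the run will be slower and may clog. With its close relative feruloyltyramine, seeding abolishes the concentration spike yet impairs filtration, and it neither averts the temporary loss of respiration nor increases titer. The support for that is limited, and small particles are only the suggested cause. Related products also differ, so your case needs its own check. Without one, you might reject coarse filtration for a product that suits it.

I would make spontaneous nucleation the default:

1. Leave the powder out, and let dissolved product rise until it precipitates unaided.
2. Watch the CO2 trace. Tolerate a dip that recovers within a few hours, but slow the feed if an early one lasts and substrate builds up.
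3. Vacuum-filter on the day of harvest, recording the time taken and the product recovered.
4. If you still want the powder, test it beside that unseeded control. Adopt it only if filtration time or recovery improves, whatever happens to the dissolved concentration.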